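Mixing isotope-labelled mutant cells with normal ones before isolating their chromosomes is meant to equalise handling losses. Yet chromosomes lacking the compacting complex condensin are preferentially lost, probably through fragility, and their proteins appear depleted. Any isolation can mislead if some members of a population survive it better than others.

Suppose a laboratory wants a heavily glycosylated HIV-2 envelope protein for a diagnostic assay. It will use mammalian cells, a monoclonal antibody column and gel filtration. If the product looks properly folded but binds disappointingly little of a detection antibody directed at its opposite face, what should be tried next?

Here, too, isolation may favour certain members. Molecules that the column grips poorly would vanish like the mutant chromosomes. If they display the detection site best, a useful protein could be abandoned.

Antibody purification can alter binding at remote sites despite a native appearance, probably by sorting molecules according to their sugars. One HIV-1 trimer binds less receptor-site antibody when captured by its tip than by its subunit interface. Whether HIV-2 behaves similarly needs testing.

Split one harvest between the original column and a less selective one, and gel-filter both identically. Compare all major antibody sites with equal amounts of protein on a binding sensor, and adopt whichever column preserves the detection site.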